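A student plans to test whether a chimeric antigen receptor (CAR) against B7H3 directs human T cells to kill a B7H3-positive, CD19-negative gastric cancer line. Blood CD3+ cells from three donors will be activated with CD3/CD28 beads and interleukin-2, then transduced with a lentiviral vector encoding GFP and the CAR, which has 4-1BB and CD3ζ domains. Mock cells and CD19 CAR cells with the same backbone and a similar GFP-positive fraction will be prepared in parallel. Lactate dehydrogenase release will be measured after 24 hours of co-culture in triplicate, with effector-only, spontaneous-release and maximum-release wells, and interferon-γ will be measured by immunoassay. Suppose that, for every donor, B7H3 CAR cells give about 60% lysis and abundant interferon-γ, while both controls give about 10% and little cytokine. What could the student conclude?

The results indicate that the B7H3 CAR directs T cells to kill this cancer line, since lysis rises from about 10% to 60% and is accompanied by interferon-γ release in every donor.

Could transduction itself have produced a more cytotoxic population by changing the CD4/CD8 balance, differentiation or growth? That would be a reasonable worry if mock cells were the only control. However, the CD19 CAR cells underwent the same activation and transduction, carry the same signalling domains and have a similar GFP-positive fraction, yet they behave like mock cells. Any modest remaining difference in subsets between the two CAR products is very unlikely to explain sixfold greater lysis together with abundant cytokine in all three donors. The effector-only wells also account for lactate dehydrogenase released by the T cells themselves.

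The straightforward interpretation therefore holds. The student can conclude that the B7H3 CAR redirects human T cells to recognise and kill this B7H3-positive gastric cancer line in vitro and to secrete interferon-γ, with the effect depending on the receptor's binding specificity.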